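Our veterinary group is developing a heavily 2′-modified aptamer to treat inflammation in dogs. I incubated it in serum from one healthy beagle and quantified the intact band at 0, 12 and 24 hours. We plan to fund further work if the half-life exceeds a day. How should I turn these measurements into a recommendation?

A serum half-life reflects the donor's nucleases as well as the molecule. Human sera can give values over tenfold apart, so your beagle alone could mislead you either way. Check the spread in dogs by testing at least three individual sera without heat inactivation. In each, run pegaptanib's oligonucleotide, with matching PEG status, beside your candidate, taking samples from five minutes to a day. Favor funding if yours lasts at least as long in the most destructive serum and long enough elsewhere. This criterion remains unvalidated for canine treatment.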